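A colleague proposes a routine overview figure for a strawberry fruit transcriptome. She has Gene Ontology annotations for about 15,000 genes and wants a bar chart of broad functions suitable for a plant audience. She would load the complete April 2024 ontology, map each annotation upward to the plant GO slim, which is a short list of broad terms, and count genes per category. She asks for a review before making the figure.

The plan is sound, and she should run it as proposed.

Making the ontology plant-specific causes trouble when someone deletes the terms barred from green plants along with everything beneath them. In the April 2024 release, this also removes some curated plant annotations. Arabidopsis root genes annotated to epidermal cell fate specification lose that label, because it falls under the barred term epidermis development. Anyone planning such a deletion should first compare the affected terms with curated plant annotations.

Her workflow loads the complete ontology and only travels upward through it. No branch is deleted, so an annotation beneath a barred term still has all its paths to broader categories. She has no deletion list to compare with anything, and the usual procedure applies.

1. Load the full ontology, the matching plant slim and the strawberry annotations. Leave out annotations qualified with NOT, as usual, because they state that a gene lacks the function.
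2. For each annotated term, follow "is a" and "part of" links upward and collect the slim terms reached, including the starting term if it belongs to the slim.
3. Count each gene once per slim category, even when several of its annotations lead there.
4. Plot biological process, molecular function and cellular component separately. Report genes that reach no informative category as unclassified.
5. State the release and the number of annotated genes in the legend. Explain that a gene can belong to several categories, so percentages need not add up to 100.

The chart will give up fine detail, which is the purpose of a slim and suits her request for a broad overview. She can go ahead with the mapping and draw the figure.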